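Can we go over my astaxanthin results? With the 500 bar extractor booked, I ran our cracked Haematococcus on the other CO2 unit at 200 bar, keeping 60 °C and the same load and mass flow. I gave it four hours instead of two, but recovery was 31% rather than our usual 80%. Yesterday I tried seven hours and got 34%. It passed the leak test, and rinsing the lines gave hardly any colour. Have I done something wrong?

Your handling sounds fine. The likely cause is that 200 bar at 60 °C is too weak a solvent for astaxanthin. CO2 density falls from about 0.93 g/mL at 500 bar to about 0.72, and the solubility of astaxanthin esters falls steeply with it. A weaker solvent sometimes nearly catches up with time, but it can also level off at a lower yield. Gaining only three points from three more hours suggests that yours has, so longer runs are unlikely to close the gap. The easily removed pigment may have left with the oil, while the rest stays held in the biomass. Your checks make leaks and line deposits unlikely.

I'd proceed in this order.

1. Assay the spent biomass alongside the feed, extracting small samples with acetone until colourless and reading near 475 nm. If roughly two thirds of the pigment remains, it simply wasn't extracted. Keep the residues cold, dark and under nitrogen, because they are worth rerunning.

2. If you can wait, run that residue at 500 bar and 60 °C for two hours. Bringing the combined recovery near 80% both confirms the cause and rescues the product.

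3. If you must use this unit, add about 10% ethanol, use its highest permitted pressure, and drop to 40 to 50 °C if limited to 200 bar. Cooling to 40 °C raises the density to about 0.84 g/mL, though ethanol should help much more. Collect fractions every 30 minutes for two to three hours and plot cumulative recovery. Keep going if it is still climbing, but raise the ethanol percentage if it flattens well short of 80%.

4. Without a cosolvent pump, try mixing ethanol into the biomass at roughly 0.5 to 1 mL per gram and holding static for 30 minutes, if the unit is approved for it. Otherwise, stir the cracked cells with ethanol at 40 °C in dim light, using two or three portions of 10 to 20 mL per gram.

Only look further if the assay disagrees. Feed that stays red after repeated acetone washes is poorly cracked and needs milling again. Little pigment in the residue points to degradation or weaker feed, so recalculate recovery against the fresh feed assay.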